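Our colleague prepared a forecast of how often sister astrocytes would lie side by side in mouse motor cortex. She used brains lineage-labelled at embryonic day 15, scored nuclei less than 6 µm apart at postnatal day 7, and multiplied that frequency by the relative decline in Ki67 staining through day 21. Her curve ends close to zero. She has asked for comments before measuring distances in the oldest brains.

Replace the falling curve with a flat expectation of about one labelled astrocyte in five. The multiplication assumes that sisters keep parting at their early pace. In maturing cortex, separation slows alongside division, so pairs can apparently linger and the forecast will be several times too low.

She should test the revised expectation in each day 21 mouse, dividing cells in close sister pairs by all labelled astrocytes scored, with her cutoff unchanged. Her Ki67 curve remains useful as the measure of proliferation and belongs in a separate panel.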